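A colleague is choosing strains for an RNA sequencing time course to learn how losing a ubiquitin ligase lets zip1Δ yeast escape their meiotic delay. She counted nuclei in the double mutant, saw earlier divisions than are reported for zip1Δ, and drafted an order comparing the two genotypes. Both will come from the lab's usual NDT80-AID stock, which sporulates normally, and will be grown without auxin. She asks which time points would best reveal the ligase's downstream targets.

The degron sits on Ndt80, the transcription factor that drives the very exit from prophase she is studying. Even without auxin or TIR1, such a tag can cut Ndt80 roughly tenfold, barely disturbing normal meiosis while changing a mutant's behavior greatly. Her sequencing plan assumes that the deletion alone causes the escape, and a comparison with published timing cannot show that. Using one stock throughout could simply yield a detailed profile of an interaction between tag and deletion.

Before ordering, she should blot tagged and untagged cells at equivalent meiotic stages with anti-Ndt80. She should also count divisions in wild type, both single mutants and the double, with each NDT80 allele, beginning with the untagged double and tagged zip1Δ. The deletion's effect is the divided fraction in the double minus that in zip1Δ, calculated within a background across independent cultures.

If escape persists untagged, she should sequence untagged strains at times bracketing their divisions. If it requires the tag, the design must include tag status as a factor. That outcome would not exclude the ligase, whose other substrates might mask a rescue.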